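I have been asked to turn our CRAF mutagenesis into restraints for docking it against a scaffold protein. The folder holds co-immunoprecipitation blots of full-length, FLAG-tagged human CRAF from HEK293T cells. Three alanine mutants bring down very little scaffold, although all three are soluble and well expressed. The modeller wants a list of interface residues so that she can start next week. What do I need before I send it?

If I send all three now, I may force the model to build an interface around a residue that never touches the scaffold. CRAF is inhibited by phosphorylation at S259. In cells, a distant substitution could raise that phosphorylation and lose binding by switching the protein off. The expression and solubility controls could look just as they do here.

So I need to know whether each mutant still fails to bind when S259 cannot be phosphorylated.

1. I will confirm the site's numbering in our isoform before ordering primers.
2. I need wild type, S259A, and each candidate with and without S259A. That is 2n + 2 constructs, or eight, and we already have four. The missing ones matter more than a mutant combining all three candidates.
3. I will run all eight together and blot the precipitates for CRAF, scaffold and phospho-S259, using S259A as the antibody's negative control. If other regulatory sites seem plausible, I will start with any whose phosphorylation climbs as binding drops.
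4. I will divide the scaffold and phosphorylation signals by precipitated CRAF. Singles get compared with wild type and doubles with S259A, since lifting inhibition might improve binding by itself.

If phosphorylation rises and the double binds again, that residue probably acts through regulation, and I will leave it out of the restraints. Partial recovery could mean both roles, so I will mark it as uncertain. Loss on both backgrounds makes it a plausible contact, once I have excluded misfolding. I will also blot for a second partner to see whether the defect is selective. Kinase activity cannot stand in for binding, and any claim about signalling needs its own measurement.

I don't know how common this effect is, since the evidence for it is thin. Four more constructs will check it here, and I will tell the modeller that the list is provisional until then.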